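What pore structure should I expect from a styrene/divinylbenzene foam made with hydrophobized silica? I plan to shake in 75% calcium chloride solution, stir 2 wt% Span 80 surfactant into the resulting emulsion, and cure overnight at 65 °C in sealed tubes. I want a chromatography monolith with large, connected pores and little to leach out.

Best answer: Evaporation is the usual fear with an overnight hot cure, but your sealed tubes take care of that.

I'd pay more attention to adding a little surfactant once droplet formation is over. Particles cling tightly to an interface, and a completed layer probably admits few newcomers. Your silica could therefore exclude the Span 80, giving large but mostly closed pores and the false impression that this pair cannot make a permeable column. That is only a suspicion. It can happen with coated hydroxyapatite in acrylate/thiol, but experience elsewhere is mixed.

To find out, divide the water into thirds and add the Span 80, diluted with an equal mass of your monomer, just ahead of the last third, while new droplets have yet to form. Stay with shaking, because centrifugal mixers can fail with particles. At the same dose, make one tube your original way and another with surfactant present from the outset, which may not emulsify stably. If timing matters for silica, electron microscopy should show windows in the intermediate tube and fewer in your original.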